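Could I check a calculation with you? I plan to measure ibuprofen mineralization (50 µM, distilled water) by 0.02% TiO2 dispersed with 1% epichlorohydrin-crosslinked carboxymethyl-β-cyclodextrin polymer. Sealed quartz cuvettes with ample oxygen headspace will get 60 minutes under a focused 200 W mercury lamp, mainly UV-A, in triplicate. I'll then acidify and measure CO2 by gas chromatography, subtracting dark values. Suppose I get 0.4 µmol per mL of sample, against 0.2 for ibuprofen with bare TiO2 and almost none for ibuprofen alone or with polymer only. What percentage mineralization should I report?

Illuminated TiO2 produces holes and hydroxyl radicals that oxidize almost any organic material at or near its surface, and the gas chromatograph counts the resulting CO2 wherever the carbon came from. So before converting CO2 to mineralization, I need to know what carbon is in the cuvette.

Ibuprofen has 13 carbons, and 50 µM is 0.05 µmol per mL, so complete mineralization would give 0.65 µmol of CO2 per mL. Your 0.4 would then be about 62%, and the 0.2 with bare TiO2 about 31%.

But the polymer is organic too. At 1% w/v you have 10 mg per mL, and at roughly 40% carbon that is around 330 µmol of carbon per mL, some 500 times what the ibuprofen supplies. Oxidizing only about 0.1% of it would account for your whole signal. That is entirely plausible, since as the dispersant it sits on the catalyst, and its carboxymethyl groups readily lose CO2 under photocatalysis.

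Do the controls rule this out? The dark values miss it because the reaction needs light, and the polymer-only sample misses it because there is no catalyst. The polymer might help by bringing ibuprofen to the surface, or hinder by consuming the oxidants, and either could give you 0.4.

So you can't report a percentage for the polymer system, or say that it doubles mineralization. The roughly 31% for bare TiO2 is reasonable, provided the catalyst alone releases little CO2.

I would next irradiate TiO2 plus polymer without ibuprofen to see how large that background is. Subtracting it would only be approximate, because the two substrates compete for oxidants. For a defensible figure, use carbon-labelled ibuprofen and measure the labelled CO2, ideally with uniform or ring labelling, since a carboxyl label reports only decarboxylation. HPLC would tell you whether ibuprofen disappears faster, but that should be reported as removal.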